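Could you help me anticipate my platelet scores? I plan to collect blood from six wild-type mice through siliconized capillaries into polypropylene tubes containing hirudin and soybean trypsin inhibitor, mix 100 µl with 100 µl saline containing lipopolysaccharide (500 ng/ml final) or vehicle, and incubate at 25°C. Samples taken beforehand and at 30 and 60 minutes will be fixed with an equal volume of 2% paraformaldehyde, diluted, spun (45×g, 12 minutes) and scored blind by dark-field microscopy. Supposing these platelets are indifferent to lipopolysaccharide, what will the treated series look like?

Resting platelets are smooth discs. When activated, they round up, extend pseudopods and may stick together, and dark-field microscopy shows these outlines well. Paraformaldehyde preserves the shape they had at sampling, and the gentle spin removes most red and white cells while leaving platelets in suspension. Your scores therefore reflect what happened up to fixation.

Could saline dilution and an hour at 25°C activate the platelets by themselves? To spoil the experiment, handling would have to activate so many that a further response had no room to show, and these conditions are too mild to make that likely. Hirudin blocks thrombin, soybean trypsin inhibitor restrains contact-pathway proteases, and siliconized glass and polypropylene limit surface activation. A twofold isotonic dilution is gentle, and 25°C is above the range where chilling causes marked shape change. Any small drift will also occur in the vehicle tubes from the same mice, so it would not be credited to lipopolysaccharide.

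The treated series should therefore look like the vehicle series. Expect mostly single, discoid platelets beforehand, with a minority of rounded or spiky forms from collection, and much the same picture at 30 and 60 minutes, perhaps with a modest rise in activated forms in both arms. Baselines will vary among the six mice, but the treated-minus-vehicle differences should scatter around zero at each time.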